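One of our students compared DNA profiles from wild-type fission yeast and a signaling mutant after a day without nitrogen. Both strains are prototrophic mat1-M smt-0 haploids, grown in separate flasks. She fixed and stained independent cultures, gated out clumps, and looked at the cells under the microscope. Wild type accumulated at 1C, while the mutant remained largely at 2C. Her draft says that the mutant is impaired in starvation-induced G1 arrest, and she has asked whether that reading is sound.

Her reading is sound. Starvation profiles become suspect when meiosis is measured in ade6-selected diploids from standard h⁺ and h⁻ strains. Some of those cells express only one mating type or mate, probably because of switching, and this changes the peaks independently of the mutation. That experiment needs nonswitching H1Δ17 parents and double selection for markers linked to mat1-P and mat1-M.

Her cultures are smt-0 haploids of a single mating type. They cannot switch, they have no partners, and the G1 arrest she is measuring does not require both types. She has no reason to rebuild them.

She should finish in the usual way, applying the same single-cell gates to both strains and calculating the 1C fraction for each independent culture. She can then plot those values beside representative histograms. Cell counts, a septation index and a viability check will help distinguish cells that stopped in G2 from cells that kept dividing or died. The sentence about impaired G1 arrest can stay in the draft.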